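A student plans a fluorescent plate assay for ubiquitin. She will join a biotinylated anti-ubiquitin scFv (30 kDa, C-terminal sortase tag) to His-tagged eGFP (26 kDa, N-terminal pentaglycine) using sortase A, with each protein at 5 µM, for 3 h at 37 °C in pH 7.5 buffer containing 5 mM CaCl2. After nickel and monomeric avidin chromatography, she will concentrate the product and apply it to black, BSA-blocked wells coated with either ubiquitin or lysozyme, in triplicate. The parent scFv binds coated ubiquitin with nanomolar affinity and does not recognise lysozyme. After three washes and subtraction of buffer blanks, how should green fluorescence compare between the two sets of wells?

The notable detail is where the label goes. Sortase A cuts the scFv's C-terminal LPXTG tag and joins it to the pentaglycine of eGFP, giving a single, defined attachment in a product of roughly 56 kDa.

Could a label almost as large as the scFv block binding or upset folding? It would have to cover the antigen-binding loops or destabilise one of the domains. The scFv's C-terminus lies at the opposite end of the variable domain from those loops, and the tag and glycines provide a flexible spacer. Both proteins are already folded when joined, eGFP is a very stable barrel that tolerates N-terminal fusions, and three hours at 37 °C and pH 7.5 is mild treatment. Both binding and fluorescence should therefore survive.

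The reaction need not go to completion. Nickel retains His-tagged species and removes unreacted scFv, which would otherwise compete for antigen, while monomeric avidin retains biotinylated species and removes free eGFP. The concentrated material is therefore mainly conjugate, and nanomolar affinity should keep a useful amount bound through three brief washes. Lysozyme offers no specific binding site, and BSA limits adsorption to the plastic.

The ubiquitin wells should show clearly higher green fluorescence across the triplicates, while the lysozyme wells should be close to zero after blank subtraction. That difference indicates that the conjugate is both fluorescent and able to recognise ubiquitin.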